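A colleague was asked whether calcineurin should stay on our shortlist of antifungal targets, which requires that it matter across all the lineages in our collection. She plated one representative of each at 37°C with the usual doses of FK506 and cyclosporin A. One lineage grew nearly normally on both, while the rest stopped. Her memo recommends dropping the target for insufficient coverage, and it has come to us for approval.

Most people would start with the same two drugs and find their agreement persuasive. However, acting through different proteins does not prevent them from both underperforming in one lineage. Poor entry, efflux, or scarce partner protein are possible, unproven reasons, and the sensitive lineages exclude none of them. Her weak effect is a probable lower bound on dependence, so the recommendation should wait.

She should obtain two independent catalytic subunit knockouts per lineage, ideally with complemented controls, and spot them beside their parents on vehicle and each drug for 48 hours at 24°C and 37°C. Untreated knockout versus untreated parent answers the coverage question. We should expect the tolerant lineage's knockout to fare worse than its treated parent, though the precedent is slim.

Some knockout growth on agar would still not justify dropping the target. That lineage may be as impaired as the others in liquid, so she needs triplicate shaken growth curves at both temperatures for up to 96 hours. A severe defect there keeps calcineurin on the shortlist and makes adequate inhibition the problem to solve.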